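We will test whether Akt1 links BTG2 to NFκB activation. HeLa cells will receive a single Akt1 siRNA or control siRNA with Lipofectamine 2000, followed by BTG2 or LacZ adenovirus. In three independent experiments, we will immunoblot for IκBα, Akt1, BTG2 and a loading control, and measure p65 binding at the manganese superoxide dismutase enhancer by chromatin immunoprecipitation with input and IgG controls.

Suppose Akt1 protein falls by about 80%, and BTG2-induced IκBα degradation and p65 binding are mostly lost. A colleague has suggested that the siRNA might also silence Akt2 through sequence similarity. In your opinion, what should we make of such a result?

Your colleague's idea depends on what the guide strand meets once it is loaded into Argonaute. Efficient cleavage needs nearly continuous pairing, especially through the seed and central positions. Akt1 and Akt2 are closely related, but their coding sequences differ at roughly one base in four or five, so a typical 19-base target carries several mismatches, and untranslated regions differ more. To overturn your interpretation, the siRNA would have to deplete Akt2 substantially, and that loss would have to account for most of the effect despite Akt1 being down by 80%. That is unlikely unless the duplex happens to target a conserved stretch. Seed-mediated repression of an unrelated transcript is possible with any single siRNA, but it would have to disable this particular response, whereas Akt1 already has a recognised route to IKK and IκBα degradation.

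I also considered whether the cells are still fit to respond. They experience hours of lipid exposure, a gradual loss of Akt1 over a day or two, and then adenoviral entry, which can itself stimulate Akt and NFκB. However, control siRNA and LacZ cells undergo the same handling, and HeLa cells generally tolerate partial Akt1 depletion. Your blots establish whether Akt1 is still low at harvest and whether BTG2 is expressed equally. Provided BTG2 is comparable between the siRNA groups, poor infection or a general collapse of the cells would not explain the result.

I would take the result as good evidence that Akt1 is needed for most of the BTG2-induced IκBα degradation and p65 recruitment to this enhancer, without implying a direct interaction between BTG2 and Akt1. Aligning the siRNA with Akt2 and probing the existing lysates for Akt2 would answer your colleague cheaply, and I expect Akt2 to be intact. A second siRNA or a resistant Akt1 construct would add confirmation, but Akt1 is the reasonable attribution.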